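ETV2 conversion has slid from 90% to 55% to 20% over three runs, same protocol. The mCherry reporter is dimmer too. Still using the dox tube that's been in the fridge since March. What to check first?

Check the dox first. It degrades in solution over weeks in the fridge, and a steady decline with a dimmer reporter fits a falling effective dose. Make fresh stock at 1 to 2 mg/mL in sterile water, filter it, and freeze single-use aliquots at -20°C, protected from light.

Then plate your current cells with old dox, fresh dox at your usual dose, and no dox. Add an early-passage vial with fresh dox if you can, and measure mCherry by flow at 24 to 48 hours.

1. If fresh dox restores mCherry, discard the old tube and rerun, adding dox to the medium on the day you feed.
2. If only the early-passage cells are bright, the transgene is probably silencing or low expressers are taking over. Restart from early stock and limit passaging. Reselecting can help if the construct has a resistance marker, though resistant cells can still silence the inducible promoter, so you may need to reclone.
3. If mCherry recovers but conversion stays low, look at the starting cells and medium. Check for spontaneous differentiation, confirm seeding density, replace any VEGF, and test for mycoplasma.

Hold off on the next full run until you have the reporter result. Recording mCherry on day 2 of future runs will catch any drift early.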